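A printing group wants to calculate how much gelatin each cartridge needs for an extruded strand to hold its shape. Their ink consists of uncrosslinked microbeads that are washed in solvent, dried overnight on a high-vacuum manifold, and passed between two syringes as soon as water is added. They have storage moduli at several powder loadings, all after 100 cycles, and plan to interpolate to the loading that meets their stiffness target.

Start with how a modulus arises. Shear joins beads whose surfaces are hydrated. Suppose hydration takes a time t, and mixing delivers N cycles at frequency f after a rest r. As a rough sketch:

Useful cycles ≈ N − f × max(0, t − r), with a floor of zero.

At one cycle per second, mixing lasts only 100 seconds, so with no rest a modest delay costs a sizeable share. High vacuum lengthens t even without heating. Interpolating these data could therefore prescribe extra gelatin to make up for late wetting.

The expression offers two remedies. To shrink t, air-dry a thin layer for 24 hours at atmospheric pressure, 25 °C and about 25% relative humidity, confirm stable mass, and omit vacuum entirely. To make r exceed t, leave the existing powder in water for 60 minutes before mixing. Then remeasure the loading curve at fixed cycle count, air content and bead size.

Lost cycles are a probable explanation rather than a proven one. Check by comparing rested and immediately mixed samples in triplicate.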